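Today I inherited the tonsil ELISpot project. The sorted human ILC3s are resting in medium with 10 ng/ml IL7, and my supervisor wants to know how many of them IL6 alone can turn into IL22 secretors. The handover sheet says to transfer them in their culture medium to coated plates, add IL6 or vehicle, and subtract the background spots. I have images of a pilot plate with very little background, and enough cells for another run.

I should take the IL7 out and add it back to only half the plate. It can make IL6 a stronger inducer while doing little alone, so some spots may need both cytokines. Those spots would never appear in background wells, and subtraction would assign them all to IL6. The evidence is only from a mouse lymphoma line, so I must measure whether it matters here.

1. I will wash the cells thoroughly and make up both cells and stimuli in IL7-free medium.
2. I will plate equal viable numbers with IL6 at 0, 1, 10 and 50 ng/ml, each with either no IL7 or 10 ng/ml. The lower doses matter because a saturated response can conceal cooperation.
3. Each half gets 10 ng/ml IL23 as a positive control, bringing quadruplicates to 40 wells. If cells run short, I will sacrifice an IL6 dose and keep both halves.
4. Developing an ELISpot discards the cells, so I need matching culture wells for viable counts. I will stop both plates at 24 hours to limit deprivation.
5. For each dose, I will use mean spot counts to calculate A = IL6 alone − vehicle and B = both cytokines − IL7 alone. A answers my supervisor's question. If B − A is reproducibly positive across donors, the response is more than additive.
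6. I will redo the arithmetic per viable cell and check that IL23 still works without IL7. Dying cells make fewer spots, which could pass for synergy.
7. If the deprived cells deteriorate, I will shorten the incubation or find the lowest IL7 dose that keeps them healthy, and report the frequency as conditional on IL7.

My write-up needs two cautions. Finding no interaction at 24 hours does not exclude one at 48, and washing may not undo priming from the resting culture.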